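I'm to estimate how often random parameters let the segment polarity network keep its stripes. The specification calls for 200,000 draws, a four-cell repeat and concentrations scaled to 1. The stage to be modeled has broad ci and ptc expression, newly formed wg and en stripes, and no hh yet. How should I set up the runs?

Rare successes could make the estimate noisy, but with 200,000 draws even half a percent gives a thousand hits.

What needs thought is that I'm joining a process partway through. If I blank out whatever came earlier, the model has to rebuild it, and a multistable system can commit to the wrong state in the meantime. Here, seeding only the stripes would let WG induce en while its repressor CN was still accumulating. I'd reject sets that can hold the pattern, and my fraction could be about sixfold lower, depending on the equations and ranges.

The existing ci and ptc products therefore need starting values, worked out afresh for each draw. I'll isolate ci, CI, CN, ptc and PTC in one cell without EN or HH, and set their derivatives to zero. Since they can oscillate, I'll solve by root finding, from several guesses. Those values go into all non-en cells, wg cells included, while en cells get zeros. Then I'll put wg and WG at 1 in one cell, en and EN at 1 just behind it, and the rest at zero.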